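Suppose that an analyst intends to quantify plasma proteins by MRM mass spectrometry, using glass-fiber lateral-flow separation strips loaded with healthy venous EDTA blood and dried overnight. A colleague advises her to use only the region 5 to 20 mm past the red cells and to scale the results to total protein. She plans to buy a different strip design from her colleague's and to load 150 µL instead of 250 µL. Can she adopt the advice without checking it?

She needs to check the distances. They come from one design carrying 250 µL of healthy venous blood, where the pattern repeats across strips and donors. There, the 5 mm adjoining the red cells releases nearly twice the protein per area of the next 15 mm, even though the plasma zone looks even. Changing the design or the volume may move that boundary.

The check takes three strips, loaded with 150 µL each from one draw. Slice their plasma zones into consecutive 5 mm sections, elute these in equal volumes of PBS, and compare total protein per area. Use uncorrected values, since normalization would hide the profile being sought.

The scaling is the right starting point on a similar device. On the original design, it more than halves the average coefficient of variation of well-behaved proteins, bringing it close to that of liquid plasma. The formula is:

Corrected response = raw response × mean total protein across strips ÷ that strip's total protein.

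She should therefore map her strips, omit any high band, begin every cut at the distance where recovery levels off, and then apply the formula.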